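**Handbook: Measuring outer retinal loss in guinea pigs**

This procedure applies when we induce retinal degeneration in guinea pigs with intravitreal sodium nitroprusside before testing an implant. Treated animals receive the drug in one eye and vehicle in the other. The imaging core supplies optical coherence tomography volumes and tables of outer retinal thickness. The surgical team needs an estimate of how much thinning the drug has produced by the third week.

The customary reference is the animal's other eye, but injury there would mask thinning. Limited ground squirrel evidence shows that nitroprusside can cause such injury, so check for it in guinea pigs.

1. Randomly reserve animals for vehicle in both eyes, to provide an unexposed reference.
2. Image before dosing and express each eye's loss as 1 − final/initial thickness, because starting values vary.
3. Subtract the reference animals' mean loss from that of drug-injected eyes, to remove procedural effects.
4. Repeat that calculation for treated animals' vehicle eyes, to reveal damage on that side.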